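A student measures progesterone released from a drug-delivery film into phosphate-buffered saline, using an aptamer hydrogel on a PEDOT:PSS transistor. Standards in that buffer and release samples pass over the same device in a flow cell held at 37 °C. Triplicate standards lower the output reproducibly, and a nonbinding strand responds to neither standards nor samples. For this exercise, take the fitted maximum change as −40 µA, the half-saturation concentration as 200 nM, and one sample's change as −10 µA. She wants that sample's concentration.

**Question 1. Start by comparing the conditions of calibration and measurement. Can she use her curve?**

Yes. The standards and samples share one device, one buffer and a temperature of 37 °C. Trouble arises when a sensor for a neutral molecule is calibrated at one temperature and used at another. Its signal comes from the aptamer changing shape on binding, and a different temperature can alter the starting shape enough to cancel or flip the signal. Her standards have already established the direction and size of the response where she is using it. She can proceed without testing other temperatures.

**Question 2. How does she obtain the concentration?**

She stabilizes the baseline in blank buffer, introduces the sample and allows the same settling time as for the standards, typically about 15 minutes. Subtracting the baseline gives the signed change S. Her calibration has the form S = Smax·c/(K + c), where Smax is the maximum change and K is the half-saturation concentration. Solving for concentration gives:

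c = K·S/(Smax − S) = 200 × (−10)/(−40 + 10) ≈ 67 nM.

The reading is a quarter of the maximum, comfortably below saturation. She confirms that her standards bracket it, repeats the measurement in triplicate, multiplies by any dilution factor and reports the mean and spread. A sample near the plateau should be diluted in the same buffer and read again, because small current errors there become large concentration errors.

**Question 3. Does the falling output cast doubt on the answer?**

No. With this channel material, a decrease is consistent with binding that compacts the DNA layer and increases its capacitance. Either direction serves for measurement when it is repeatable and follows the dose. The flat control also argues against a nonspecific effect of material shed by the film. She should report about 67 nM for this reading.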